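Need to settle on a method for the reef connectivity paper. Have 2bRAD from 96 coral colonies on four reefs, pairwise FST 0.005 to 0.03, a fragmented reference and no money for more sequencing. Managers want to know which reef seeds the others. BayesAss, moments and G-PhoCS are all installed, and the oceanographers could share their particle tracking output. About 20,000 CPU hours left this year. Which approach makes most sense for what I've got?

I would use the particle tracking to address which reef seeds the others, with moments as the genetic cross-check. BayesAss is generally unreliable below an FST of about 0.05, and G-PhoCS is poorly suited to such short tags and weak differentiation. Your FST values suggest well over one migrant per generation, where its migration estimates can change in size and direction between runs. A fragmented reference is fine for moments, but it estimates gene flow over many generations, whereas managers need present-day larval supply.

1. Remove clones and check for cryptic lineages with relatedness estimates and a PCA. Both are common in corals, and uneven mixtures of lineages could explain your FST values.

2. Ask the oceanographers for reef-to-reef settlement matrices over as many spawning seasons as possible, using your species' spawning dates, competency period and mortality. Weight releases by adult cover, and include unsampled reefs, since the main source may lie outside your four.

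3. Build folded frequency spectra for the six pairs, using ANGSD if depth is below about 10x. Keep sites covered in at least 80% of colonies, remove likely paralogs, and avoid minor allele frequency filters, which distort the spectrum.

4. Fit no-migration, symmetric and asymmetric models, allowing size changes so these are not mistaken for asymmetry. Use 20 to 50 starts each and about 100 bootstraps over contigs. Time one pair first, but expect to be well within budget.

5. Simulate known symmetric and asymmetric flow at your FST and sample sizes, and report direction only where you can recover it.

Name a source reef where the tracking is consistent across years and the genetics agrees. If the genetics is unresolved, as it may be at 0.005, present direction as an oceanographic prediction. If the methods conflict or the source changes between years, recommend spreading protection across reefs.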